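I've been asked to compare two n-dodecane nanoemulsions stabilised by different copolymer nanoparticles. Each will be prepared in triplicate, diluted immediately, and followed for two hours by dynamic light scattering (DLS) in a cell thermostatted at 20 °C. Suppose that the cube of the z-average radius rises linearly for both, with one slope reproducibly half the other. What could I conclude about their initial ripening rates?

Temperature drift, which alters viscosity and hence apparent size, is the obvious objection, but the thermostat answers it.

I do hesitate over letting a single figure describe many droplets, because a population can alter in ways that its average conceals. Over weeks of storage, these emulsions can broaden and grow behind an almost constant z-average, for reasons still unknown.

However, that failure concerns long ageing. My samples will be fresh, diluted and finished within two hours, and DLS does follow ripening over the first two to three. A straight line of radius cubed against time is the expected behaviour there.

So I'll fit the lines as usual, quote the slopes with their replicate scatter, and conclude that one emulsion initially ripens at half the rate of the other.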